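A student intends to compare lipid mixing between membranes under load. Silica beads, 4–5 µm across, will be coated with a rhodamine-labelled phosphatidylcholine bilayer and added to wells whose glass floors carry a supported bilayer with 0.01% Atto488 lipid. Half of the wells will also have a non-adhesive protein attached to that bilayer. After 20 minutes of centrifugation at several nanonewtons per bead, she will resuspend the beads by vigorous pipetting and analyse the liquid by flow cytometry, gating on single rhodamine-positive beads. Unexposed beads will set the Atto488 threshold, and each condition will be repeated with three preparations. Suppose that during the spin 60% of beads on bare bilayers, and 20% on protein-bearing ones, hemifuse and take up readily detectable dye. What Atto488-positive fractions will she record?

The obvious expectation is about 60% Atto488-positive beads from bare bilayers and 20% from protein-bearing ones, because each hemifused bead acquires dye and carries it to the cytometer.

That could fail if hemifusion anchored beads to the floor. Only the liquid is analysed, so selective retention of fused beads would lower both percentages. The question is whether the junction can withstand pipetting.

A rigid bead touches a flat surface over a tiny patch, roughly tens of nanometres in radius, and the connection there consists of fluid lipid, with no adhesive protein to reinforce it. Such connections typically yield or pull into tethers at roughly tens to hundreds of piconewtons. Vigorous pipetting should put a drag of roughly hundreds of piconewtons to a nanonewton on a bead this size. It also rolls the bead, whose radius is much larger than the contact, giving considerable leverage to peel the junction apart. Most beads should therefore come free, keeping the dye that has already diffused into their coating.

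Modest losses would barely matter. Even if one in ten fused beads stayed behind and every unfused bead was recovered, the readings would be 54/94, or 57%, and 18/98, or 18%.

The straightforward expectation holds: she should record close to 60% on bare bilayers and 20% on protein-bearing ones, showing about threefold less lipid mixing with the protein present.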